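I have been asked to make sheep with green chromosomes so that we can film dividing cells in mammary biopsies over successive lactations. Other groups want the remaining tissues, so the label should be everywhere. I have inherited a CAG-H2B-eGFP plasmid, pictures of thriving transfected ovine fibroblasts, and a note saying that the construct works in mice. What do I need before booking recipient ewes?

A quick sign-off would mistake thriving cells for evidence of healthy adult ewes. In pigs, CAG-H2B-eGFP can look harmless in culture and at birth, yet be followed by axonal degeneration and disabling ataxia at three to five months. Mouse tolerance misses this. Too much histone fusion is the suspected cause. I don't know whether sheep respond similarly, but mine must live for years.

I'll borrow the design that gives healthy breeding pigs with ample signal at about half the brightness. That means cutting the ACTB 3′ untranslated region with Cas9 and supplying a circular IRES-H2B-eGFP donor with ovine homology arms of about 1 kb each. I'll preserve actin's coding sequence, stop codon and polyadenylation signal, and include no promoter, extra polyadenylation signal, drug marker or intact guide target.

After sorting, I'll verify both junctions and a wild-type allele, choosing evenly labeled heterozygous colonies regardless of which shines most. Since I'm extrapolating, I must check mammary signal in frozen sections and watch founders and lambs walk well beyond five months before building a flock.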